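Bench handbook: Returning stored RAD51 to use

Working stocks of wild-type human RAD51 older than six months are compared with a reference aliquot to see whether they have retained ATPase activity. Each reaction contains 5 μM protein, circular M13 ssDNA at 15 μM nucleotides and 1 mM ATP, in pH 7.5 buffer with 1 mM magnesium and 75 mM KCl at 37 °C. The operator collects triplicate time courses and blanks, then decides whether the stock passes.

A large surplus of ssDNA can pull RAD51 below its peak rate and make unequal samples look alike. This recipe supplies 3 nucleotides per protomer, which is near the optimum in this buffer, so a direct comparison at the single DNA concentration is appropriate.

1. **Confirm that both concentrations were measured after thawing and spinning.** Precipitation can otherwise be mistaken for lower specific activity.

2. **Fit the linear part of each trace and subtract the protein-free slope.** This removes spontaneous ATP breakdown.

3. **Divide each rate by 5 μM.** Turnover per protomer can be checked against the log to confirm that the reference is still sound.

4. **Express the stock's mean as a percentage of the reference mean.** Using a same-day reference controls for reagent and temperature drift.

5. **Pass stocks within the lab's preset tolerance.** Agreement here indicates retained ATPase activity. Repeat a failure once to exclude pipetting error before replacing the stock.

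6. **Record the result as an ATPase check.** Hydrolysis alone does not certify strand exchange.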